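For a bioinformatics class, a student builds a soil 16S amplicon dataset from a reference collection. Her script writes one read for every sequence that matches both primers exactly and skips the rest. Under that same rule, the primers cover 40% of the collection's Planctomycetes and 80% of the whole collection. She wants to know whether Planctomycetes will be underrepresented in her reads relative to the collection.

1. What is the usual reading of low coverage, and when does it fail?

It is taken to predict a deficit. In real mixed PCR, a mismatched group can amplify better than average and gain share, so the direction needs checking by qPCR.

2. Can that happen here?

No. The script writes exactly one read per matching sequence, so there is no competitive amplification and coverage alone determines the result.

3. What should she conclude?

The usual reading holds. Planctomycetes will have 0.40/0.80, or half, of their share in the collection.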